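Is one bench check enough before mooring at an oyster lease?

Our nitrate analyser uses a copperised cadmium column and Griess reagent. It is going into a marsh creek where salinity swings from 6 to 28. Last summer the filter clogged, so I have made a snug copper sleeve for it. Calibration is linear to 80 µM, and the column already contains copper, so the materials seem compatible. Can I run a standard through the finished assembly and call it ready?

Most people would start with that standard, perhaps spiked with copper sulfate, but both checks can pass while creek readings come out 20–90% low. Cadmium systems cope well with Cu(II). In estuarine water, however, thiols and chloride seem to keep leached copper as Cu(I), which probably destroys the diazonium intermediate needed for colour. Your column's coating is different because the cadmium corrodes first and protects it.

Swap the sleeve for plastic, use a 0.45 µm polyethersulfone filter in a plastic holder, and change filters as often as the creek demands.

The mechanism is unconfirmed, but you can test your sleeve directly. Run replicate portions of fresh creek water, spanning salinities 6 to 28, through sleeved and all-plastic inlets. Let the water stand as long as it would between samples. Work out 100 × (sleeved/plastic − 1) and compare that percentage with your replicate scatter. Do the same with nitrate in artificial seawater plus 8 mg/L glutathione.

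After mooring, fill bottles away from the inlet as the analyser samples. Watch for a shortfall that grows with salinity, which a fixed multiplier cannot correct.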